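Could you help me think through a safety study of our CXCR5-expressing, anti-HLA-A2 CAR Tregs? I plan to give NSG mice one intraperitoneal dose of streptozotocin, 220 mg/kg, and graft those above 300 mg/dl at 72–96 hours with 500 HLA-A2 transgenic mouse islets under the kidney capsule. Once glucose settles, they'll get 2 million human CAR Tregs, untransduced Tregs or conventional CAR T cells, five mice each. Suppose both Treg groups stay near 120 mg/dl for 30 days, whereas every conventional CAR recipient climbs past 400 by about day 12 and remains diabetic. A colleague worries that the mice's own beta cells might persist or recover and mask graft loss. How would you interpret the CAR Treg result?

Residual host beta cells could mask graft loss only if they supplied enough insulin to hold glucose near 120 mg/dl alone. A 220 mg/kg dose typically destroys roughly 90% or more, whereas normal control needs roughly 20–30% of the original mass. Survivors would therefore have to expand at least two- to threefold, and adult beta cells usually replicate at only about 1% per day or less. Streptozotocin itself disappears within hours, so it will not harm the graft.

The conventional CAR group tests this directly. Those mice had the same dose and an initial period of graft-supported normoglycaemia, yet all five passed 400 mg/dl and stayed there. The Treg groups get about 18 more days of normal glucose, which could favour some recovery, but masking would require near-complete recovery in every mouse, timed so that graft loss never caused a rise. That is unlikely.

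A more relevant limit is that glucose saturates as a measure of graft mass. Roughly 200–300 mouse islets often suffice, so a 500-islet graft could lose perhaps a third to a half without hyperglycaemia. This could hide partial injury, but hardly the destruction seen with conventional CAR cells.

The result supports the conclusion that, at this dose and over 30 days, the CAR Tregs do not destroy HLA-A2 islets as conventional CAR T cells do. Removing the grafted kidney should restore hyperglycaemia within days and would formally settle the colleague's point. Histology of that kidney can check for partial injury and confirm that the Tregs reached the graft.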